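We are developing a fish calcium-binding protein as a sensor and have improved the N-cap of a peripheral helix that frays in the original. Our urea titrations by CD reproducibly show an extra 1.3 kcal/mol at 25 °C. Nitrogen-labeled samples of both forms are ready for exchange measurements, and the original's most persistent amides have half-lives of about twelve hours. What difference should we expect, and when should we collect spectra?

CD reports on all helices, whereas the most persistent amides report on whatever opens last. Capping a frayed helix can therefore raise the fitted stability with little benefit to the core. Expect similar core rates, although your number implies up to ninefold slowing. Record both forms at matching times, mostly from 3 to 36 hours, targeting 5% precision. Catch amides near the cap immediately after mixing, since they may change more. Keep those out of your global estimate. Because this expectation rests on sparse evidence, collect a few spectra several days later too.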